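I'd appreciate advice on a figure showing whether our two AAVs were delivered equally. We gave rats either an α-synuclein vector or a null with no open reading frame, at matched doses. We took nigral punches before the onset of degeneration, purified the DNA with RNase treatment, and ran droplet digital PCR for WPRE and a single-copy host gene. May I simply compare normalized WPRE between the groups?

Comparing WPRE directly is the usual approach, and it has a flaw when the signal comes from RNA in sections: null transcripts tend to look faint and punctate despite good delivery. Your assay counts DNA, so transcript handling cannot distort it. Go ahead as planned.

For each rat, calculate vector genomes per diploid genome as 2 × WPRE copies / host gene copies, assuming an autosomal reference. Plot individual animals and report the group ratio with its confidence interval. A clearly lower null value would mean less vector in the sampled tissue.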